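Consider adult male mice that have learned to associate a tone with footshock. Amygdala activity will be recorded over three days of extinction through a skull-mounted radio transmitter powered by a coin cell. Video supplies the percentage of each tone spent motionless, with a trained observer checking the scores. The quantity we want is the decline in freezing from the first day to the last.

The coin cell loads the head, inviting mice to prop it against the chamber. Propped rest resembles freezing even to observers, so score = freezing + propped rest. Hence

measured decline = true decline − increase in propped rest.

One measurement cannot determine two unknowns, so propping must be removed experimentally. First, film habituated, unconditioned mice side-on throughout a session, equipped and unequipped. Lighten the transmitter until posture and immobility match. Failing that, measure the decline in a separate unequipped cohort. The bias has only been described qualitatively, which makes this pilot your guide.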